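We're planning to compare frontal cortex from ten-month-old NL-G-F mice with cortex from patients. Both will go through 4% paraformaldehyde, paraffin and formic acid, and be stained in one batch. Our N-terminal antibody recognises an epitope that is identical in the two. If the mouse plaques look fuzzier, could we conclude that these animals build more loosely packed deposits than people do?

A species difference in antibody recognition would be most reviewers' objection, and the shared epitope answers it. The harder issue is that you are treating identical handling as identical preservation. Two materials can respond differently to one procedure, so a contrast between them may show only which stands up to it better.

Human plaques tolerate your procedure. Mouse plaques, laid down much faster, may be too lightly fixed to endure the acid, though the mechanism isn't established. The bias runs towards exactly the result you propose, and you could mistake it for a shortcoming of the model.

So no, you couldn't. Paraformaldehyde with formic acid makes these mouse plaques look diffuse, while Bouin's or Davidson's fluid leaves them solid. Fix the mouse brains for one day in Bouin's, immediately after saline perfusion, and keep a paraformaldehyde hemisphere from a few. Compare edges at the same imaging settings, and check dense cores with thioflavin S on adjacent sections that have had no formic acid. Anything that differs between fixatives cannot be assigned to species. If you end up with only paraformaldehyde tissue, report the fuzziness as possibly artefactual.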